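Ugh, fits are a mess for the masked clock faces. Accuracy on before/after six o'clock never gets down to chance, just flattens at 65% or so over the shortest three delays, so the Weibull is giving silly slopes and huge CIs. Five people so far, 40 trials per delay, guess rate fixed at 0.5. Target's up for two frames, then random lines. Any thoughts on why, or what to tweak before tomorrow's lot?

My best bet is that the mask leaves a usable cue. Before/after six can be judged from which side the hour hand is on, and that coarse information can survive random lines. In order of likelihood, I'd consider these:

1. The mask is too weak or unlike the hands. Use dense, hand-like spokes radiating from the same centre, matched in width and refreshed every trial.
2. The target is too strong. Two frames may give 65% however soon the mask arrives, so try one frame or half the contrast.
3. A few clocks are easy. If 30% are always readable and the rest are guesses, you get exactly 65%. Split accuracy by clock time and replace any giveaways.
4. The shortest delays are actually identical, through frame rounding or late mask loading. Check flip timestamps, ideally with a photodiode, then preload and schedule in frames.

Tonight, check the items and timestamps, then run 60 to 100 zero-gap trials each with the new mask and with lower contrast. Use the mildest change that gets near 50%, confirming that long delays still reach about 95%.

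The silly slopes come from forcing a 0.5 floor onto a plateau. Refit your five with a shared free floor, keeping them as pilots if the stimuli change. That's also tomorrow's fallback if neither tweak works.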